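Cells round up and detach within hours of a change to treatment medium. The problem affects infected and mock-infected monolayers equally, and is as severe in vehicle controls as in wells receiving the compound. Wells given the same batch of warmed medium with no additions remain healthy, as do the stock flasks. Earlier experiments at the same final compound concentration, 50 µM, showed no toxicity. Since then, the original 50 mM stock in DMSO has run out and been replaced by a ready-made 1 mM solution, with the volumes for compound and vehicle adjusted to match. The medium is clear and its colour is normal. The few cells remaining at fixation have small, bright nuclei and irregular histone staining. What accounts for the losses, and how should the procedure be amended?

The losses are almost certainly caused by DMSO toxicity. Reaching 50 µM from a 50 mM stock takes a 1:1,000 dilution, giving 0.1% DMSO. The 1 mM replacement takes a 1:20 dilution, giving 5%, assuming it is also supplied in DMSO. Matching the vehicle volume delivers the same fiftyfold increase to the controls, which explains why they suffer equally while wells given medium alone stay healthy. The small, bright nuclei and irregular histone staining are consistent with chromatin condensation in dying cells, so these runs should not be used to assess the compound or the infection.

The remedy is to return to a concentrated stock. Obtain the compound as a powder, dissolve it at 50 mM in anhydrous, culture-grade DMSO and freeze single-use aliquots. Add 10 µL to 10 mL of warm medium, mix thoroughly and check for precipitate before applying it to the cells. Prepare the vehicle control in the same way. A ready-made 10 mM solution would give 0.5% DMSO, which many lines tolerate, but this needs testing against both the infection and the histone readout.

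The 1 mM solution is suitable only for lower doses, providing 1 µM at 0.1% DMSO or 5 µM at 0.5%. An intermediate dilution in medium will not help, because the ratio of solvent to compound stays the same. Its label should also be checked to confirm the solvent.

For confirmation while the powder is on order, expose uninfected monolayers to 0, 0.1, 0.5, 1 and 5% DMSO, inspecting them after a few hours and at the usual endpoint. Detachment at 5% with healthy cells at 0.1% settles the matter and establishes a working limit. If 0.1% also causes damage, repeat with a fresh bottle of DMSO.

The written procedure should specify the stock concentration and a maximum final solvent content, ideally 0.1%, to be recalculated whenever a stock is replaced.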